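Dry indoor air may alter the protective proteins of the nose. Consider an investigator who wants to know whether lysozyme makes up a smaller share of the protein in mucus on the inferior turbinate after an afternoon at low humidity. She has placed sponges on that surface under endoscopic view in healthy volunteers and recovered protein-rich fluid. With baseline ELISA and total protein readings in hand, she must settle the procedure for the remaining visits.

The usual approach is to sponge the surface and divide the target concentration by total protein. Its flaw is that accurate placement and plentiful protein do not establish which tissue supplied the fluid. This matters for Bowman's gland secretions, because olfactory mucosa lies in patches deep in a narrow cleft, where a sponge probably absorbs mostly respiratory mucus. For that purpose, a 1 mL head-down saline lavage is the better default, although the evidence is limited.

Here, however, the surface of interest is the inferior turbinate. It is broad, accessible and lined with respiratory mucosa, so respiratory mucus is exactly what the investigator wants. She should continue with sponges, as follows.

1. Seat the volunteer and lay the sponge gently against the turbinate, since abrasion can add blood proteins to the sample.
2. Leave it for the same time as at baseline, for example ten minutes. Keep the sponge material, size and side consistent between visits.
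3. Withdraw the sponge, centrifuge it in the cold to recover the fluid, and record any visible blood.
4. Divide the fluid into aliquots, freeze them promptly, and store them at −80°C.
5. Run a dilution series to find the working range of the lysozyme ELISA. Then measure lysozyme and total protein in each specimen, correcting both for assay dilution.
6. Divide lysozyme in µg/mL by total protein in mg/mL to obtain nanograms of lysozyme per microgram of protein.
7. Compare each volunteer's ratio after dry air with that person's baseline ratio.

The ratio suits this question because water loss alone concentrates lysozyme and total protein equally. A lower ratio therefore means that lysozyme forms a smaller share of the protein collected. Changing to a head-down lavage would dilute the specimen and draw in secretions from a region she does not intend to measure.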